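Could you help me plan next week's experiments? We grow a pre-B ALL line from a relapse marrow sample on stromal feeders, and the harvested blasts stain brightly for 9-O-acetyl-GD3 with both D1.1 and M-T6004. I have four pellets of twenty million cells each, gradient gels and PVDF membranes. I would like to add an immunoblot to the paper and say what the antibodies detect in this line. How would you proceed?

Run the blot with both clones and plan to identify multiple protein bands. These antibodies also bind glycoproteins, whose O-acetylated sialic acids can remain intact on the membrane, so your bright staining may be only partly ganglioside. Look particularly near 100 kDa, where sialylated nucleolin runs, and near 75 kDa, allowing for differences in your line.

Lyse two pellets in 1% Triton X-100, pH 7.4. Apply the lysate to Cancer antennarius lectin with 50 mM calcium chloride, then elute with 200 mM citrate. Compare input, unbound material and eluate using both clones and anti-nucleolin. Only a few bands should be retained. Sialidase should remove the eluate's 100 kDa band and move nucleolin to around 75 kDa, where an antibody-reactive doublet may persist.

Use the third pellet to immunoprecipitate nucleolin and probe with each clone, especially D1.1, for which direct evidence is lacking. Compare strips given active 9-O-acetylesterase, inactive enzyme or buffer, because neither clone's protein binding has been shown to require O-acetylation.

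Reserve the fourth for alkali-free lipid extraction and thin-layer immuno-overlay. Base any ganglioside claim on that.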